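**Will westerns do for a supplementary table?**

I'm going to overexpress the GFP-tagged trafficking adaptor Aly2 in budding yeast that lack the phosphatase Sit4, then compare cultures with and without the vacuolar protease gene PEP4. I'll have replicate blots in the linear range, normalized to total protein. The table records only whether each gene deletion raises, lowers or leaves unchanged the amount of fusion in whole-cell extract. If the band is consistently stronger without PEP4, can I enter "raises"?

Yes. Your table asks about bulk abundance, and a properly normalized blot measures exactly that.

Trouble starts when someone turns this result into a claim about where degradation occurs. In Sit4-deficient budding yeast, overexpressed Aly2-GFP increases strongly without PEP4, yet it is cytoplasmic, with no GFP piling up in vacuoles. Your entry names no compartment and holds whatever the mechanism is, so it needs no further experiment.

Divide the normalized signal without PEP4 by the signal with it, summarize the replicates, and enter "raises."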